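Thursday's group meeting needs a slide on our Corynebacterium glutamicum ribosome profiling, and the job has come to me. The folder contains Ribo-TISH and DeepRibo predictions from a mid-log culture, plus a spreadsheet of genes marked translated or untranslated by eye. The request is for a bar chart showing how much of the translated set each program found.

The bar heights depend heavily on what I call "found". Suppose a gene has 400 codons and a prediction covers its final 30. They overlap and share a stop, yet I wouldn't say the gene was recovered. Ribo-TISH commonly makes calls like that on bacterial data, so neither test will do.

I'll convert the coding regions to BED and insist on 70% mutual coverage:

`bedtools intersect -u -s -f 0.7 -r -a marked_translated.bed -b program.bed | wc -l`

Then I'll divide by the number marked translated. Each program gets three bars, from `-f 0.01`, `-f 0.7` and `-f 0.9`, with the middle one highlighted as a practical compromise. Level bars would suggest roughly correct lengths. If the first towers over the others, I'll open the genes responsible in a browser and see whether the calls are fragments or neighbors.

Underneath, I'll give specificity, the fraction of untranslated genes without a match. Calls outside our labels stay unscored. I should also mention that none of this establishes exact start codons.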